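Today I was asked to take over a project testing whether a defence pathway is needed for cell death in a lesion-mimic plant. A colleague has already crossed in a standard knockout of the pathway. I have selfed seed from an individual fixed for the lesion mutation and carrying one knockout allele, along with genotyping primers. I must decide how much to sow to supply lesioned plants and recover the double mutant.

Half of this family will be heterozygous, so I most need to know what those plants look like. The knockout is called recessive, but that label came from another trait and background. In Arabidopsis atips1, losing just one SID2 copy prevents lesions, turning the expected ratio into three clean to one lesioned. That is a single allele combination, so I cannot assume either outcome for mine.

I will first induce some genotyped heterozygotes beside the single mutants, keeping age, light and day length equal. If they stay clean while the lesion mutant responds, I will suspect dominant suppression.

My lesioned fraction will be p = a/4 + b/2 + c/4, using the lesion frequencies for zero, one and two knockout alleles. Until I know those, I will use 0.25, because assuming 0.75 could overstate my yield threefold. For k lesioned plants I need Np − 2√(Np(1−p)) ≥ k, so 16 would take 100 plants, before germination losses.

Afterwards I will test the counts against both 3:1 and 1:3, genotype both classes, and let PCR identify the double mutants.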